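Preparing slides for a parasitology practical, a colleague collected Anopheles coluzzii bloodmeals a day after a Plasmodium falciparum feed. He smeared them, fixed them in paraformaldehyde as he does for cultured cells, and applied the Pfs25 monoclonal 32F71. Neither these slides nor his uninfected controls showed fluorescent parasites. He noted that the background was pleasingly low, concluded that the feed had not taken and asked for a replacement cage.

He should keep the cage, because these slides cannot show that the feed failed. Antibody 32F71 apparently loses recognition of ookinetes after paraformaldehyde, making infected smears resemble uninfected ones. Clean negative controls say nothing about that loss.

For the class, he should air-dry fresh bloodmeal homogenate on coated slides, immerse them in ice-cold acetone for two minutes and then stain. Dividing known positive material between unfixed, acetone and paraformaldehyde preparations will test the explanation. If the remaining mosquitoes carry plentiful oocysts on day 10, the original slides missed the infection.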